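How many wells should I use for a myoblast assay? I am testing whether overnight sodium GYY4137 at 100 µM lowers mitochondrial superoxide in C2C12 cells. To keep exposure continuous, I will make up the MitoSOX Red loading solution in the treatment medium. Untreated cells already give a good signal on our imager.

Wash the donor away and load MitoSOX in donor-free medium before worrying about well numbers. GYY4137 can quench this probe, so treated cells could look protected simply because they received less working dye. More wells would only reproduce that error.

The evidence is slight and concerns worm agar, so test your medium without cells. Prepare donor and vehicle wells with and without dye, matching your loading conditions. Repeat in buffer with xanthine and xanthine oxidase, since the probe is faint until oxidized. Divide (donor with dye − donor blank) by (vehicle with dye − vehicle blank). If the result is below one beyond well-to-well variation, simultaneous exposure is unreliable.

Sequential loading needs its own pilot. Rinse all cultures three times, stain in darkness for the shortest time giving clear control fluorescence, rinse again, and image identically. Include cells given donor just before rinsing to detect carryover, remembering that intracellular donor could still interfere. Check membrane potential, which drives probe uptake, and verify any drop with a genetically encoded mitochondrial redox reporter.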